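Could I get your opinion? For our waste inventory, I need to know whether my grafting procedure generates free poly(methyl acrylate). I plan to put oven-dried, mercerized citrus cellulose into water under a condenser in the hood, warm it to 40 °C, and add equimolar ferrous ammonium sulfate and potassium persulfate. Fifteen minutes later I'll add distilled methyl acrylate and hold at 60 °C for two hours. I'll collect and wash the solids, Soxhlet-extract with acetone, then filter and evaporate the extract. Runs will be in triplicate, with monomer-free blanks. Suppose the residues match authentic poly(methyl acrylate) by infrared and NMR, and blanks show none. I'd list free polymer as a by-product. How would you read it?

Adding the initiators fifteen minutes before the monomer raises the question of whether any radical source will remain. Ferrous iron reacts quickly with persulfate, so much of the initial burst will be over. However, each persulfate oxidizes two ferrous ions overall, so an equimolar charge can leave roughly half the persulfate to decompose slowly at 60 °C. Oxygen and ferric iron may reduce the yield, but that would complicate a negative result rather than undermine the positive one you describe.

Next, consider whether the extracted material could be something other than free polymer. Acetone dissolves poly(methyl acrylate), while chains bonded to cellulose stay with the insoluble fibres. Boiling acetone is unlikely to cleave those bonds, and filtering removes grafted fines that escape the thimble. Soluble fragments carrying a small sugar end group are conceivable, but they would still be extractable polymer for inventory purposes. The monomer-free blanks address citrus extractives and apparatus contamination, and NMR distinguishes polymer from residual monomer by its broad backbone signals and lack of vinyl signals. Polymerization during workup is also an unlikely source, since washing removes most of the monomer and persulfate, and the remaining methyl acrylate is volatile.

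Some free polymer will probably never reach your evaporating flask. It may leave as a fine dispersion in the filtrate and washes, stick to the glassware or remain tangled in the fibres. Those losses would matter if you were reporting total mass or declaring the aqueous waste polymer-free. You are asking only whether free polymer forms, and losses cannot create a positive identification.

I would read the result as you do. With matching infrared and NMR spectra and clean blanks, the risk of a false assignment is low, and I am confident the evidence would be sufficient for a waste inventory. Go ahead as planned and, given that outcome, list free poly(methyl acrylate) as a by-product.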